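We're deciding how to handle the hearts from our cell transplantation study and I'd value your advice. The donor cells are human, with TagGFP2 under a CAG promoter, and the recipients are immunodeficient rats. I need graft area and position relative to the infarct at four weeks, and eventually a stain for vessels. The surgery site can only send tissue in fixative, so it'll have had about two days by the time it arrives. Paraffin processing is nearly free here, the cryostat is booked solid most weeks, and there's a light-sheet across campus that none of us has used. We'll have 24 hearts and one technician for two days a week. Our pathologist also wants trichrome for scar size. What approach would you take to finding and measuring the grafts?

I'd use paraffin and find the grafts with a human-specific antibody. That suits your fixation, staffing and trichrome. Processing dims native fluorescence, and CAG can be silenced, so the reporter alone could underestimate the graft.

Standardise fixation at about 48 hours in neutral buffered formalin, then transfer to 70% ethanol. Slice each heart transversely at 2 mm from apex to base and embed the slices in order. Cut adjacent 5 µm sections for trichrome, graft staining and vessels, plus spares. Add levels every 250 to 500 µm if grafts are small.

Start with human-specific Ku80 or lamin A/C, heat retrieval in pH 6 citrate for about 20 minutes, and DAB, which avoids myocardial autofluorescence. Scan the slides, outline grafts in QuPath and align them with the trichrome to measure area and distance from scar. For vessels, choose a CD31 antibody validated in rat paraffin tissue, adding human-specific CD31 if donor vessels matter.

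Pilot this on two hearts, with a fixed donor cell pellet and ungrafted rat heart as controls. Before staining, dewax, rehydrate and image spare sections in DAPI mountant without retrieval, since abundant TagGFP2 can stay visible in paraffin. Survival varies between labs and myocardial background may hide it, so check against the adjacent stained section and ungrafted heart. If it matches, your technician can screen levels for grafts in about an hour. If it's too dim and you also want the reporter, use an antibody validated for TagGFP2, because ordinary anti-GFP antibodies may not recognise it well.

Cryosections are worthwhile only if native fluorescence is essential and fails in paraffin. Light-sheet would be better for 3D graft shape, but clearing and analysing 24 hearts would overwhelm your technician.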